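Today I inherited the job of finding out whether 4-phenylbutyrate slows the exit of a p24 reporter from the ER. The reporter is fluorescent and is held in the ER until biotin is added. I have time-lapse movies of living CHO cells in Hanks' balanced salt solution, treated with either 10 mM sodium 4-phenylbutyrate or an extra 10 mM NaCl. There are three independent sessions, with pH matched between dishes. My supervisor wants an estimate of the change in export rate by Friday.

The usual approach is to compare drug and control in the standard solution, and its flaw appears when that solution is an acetate budding buffer. Acetate binds the Sec24 B-site arginines that recognize the carboxylates of cargo and 4-phenylbutyrate, so it could hide part of the drug's effect. With permeabilized cells, I would put the reaction, final wash, proteins and salt control into chloride.

But these cells are intact, and they sit in Hanks' solution, whose main anion is chloride and which contains no acetate. The control salt is NaCl. Nothing here exposes Sec24 to a large excess of acetate, so I have no buffer to replace.

I will analyze the movies as usual. After subtracting background and correcting for bleaching, I will plot the fraction of each cell's fluorescence in the Golgi against time and take the initial slope. I will average within each session and report the treated/control ratio with its uncertainty across the three sessions. That estimates the change in export, though it cannot identify the drug's binding site.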